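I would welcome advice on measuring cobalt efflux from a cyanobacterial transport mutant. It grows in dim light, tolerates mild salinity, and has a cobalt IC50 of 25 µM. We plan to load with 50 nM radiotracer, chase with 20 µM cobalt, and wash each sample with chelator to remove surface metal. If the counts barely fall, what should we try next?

Label stuck to the outside is the usual suspect, but your washes address that.

I would look at the assay ingredient that cells take up while you watch. Ingredients like that can obstruct a process, especially one already weakened. In blood-vessel cells, an antibody used to mark secretion traps the cargo, and greatly inflates the apparent effect of an actin drug on granule fusion. Your chase might likewise exaggerate the mutation's effect, suggesting that export is absent.

A chase is a metal dose, and yours nearly halves growth. With zinc in sensitive bacteria, strengthening it to that level can slow tracer loss, probably through overload. Cobalt needs checking, so go down to 2.5 µM, still fiftyfold above the tracer, and run 20 µM alongside. Measure total cobalt by ICP-MS before and after. If the lower dose gives faster release with much less accumulation, adopt it.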